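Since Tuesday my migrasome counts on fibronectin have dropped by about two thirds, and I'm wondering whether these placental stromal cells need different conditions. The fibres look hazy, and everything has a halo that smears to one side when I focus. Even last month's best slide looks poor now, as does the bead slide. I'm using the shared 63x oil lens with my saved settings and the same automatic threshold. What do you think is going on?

My bet is a problem with the 63x lens or its oil. Your cells can't make an old slide and beads look worse, so leave the culture conditions alone. Blur dims small migrasomes, and your threshold then misses them.

In order of likelihood, the causes are these:

- There is dried oil, mixed oil or a bubble on the lens. Clean the lens and slide with lens tissue and the facility's approved solvent, then apply fresh oil of the correct type.
- The slide is tilted or something has been moved. Reseat the stage insert, check any correction collar (normally 0.17 mm) and remove any DIC prism. Saved settings won't restore manual adjustments.
- The objective was knocked or has oil inside. A lopsided halo that survives cleaning points this way and needs professional attention.

After cleaning, take a bead stack, which should blur symmetrically as you focus. If it still smears, try another high-NA objective. Good beads there implicate the 63x, while poor beads with both suggest the stage or shared light path. Send the facility manager those images and ask what happened around Tuesday.

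Set aside the counts since then, and keep the slides dark at 4 °C for reimaging rather than adjusting the threshold. If repairs drag on, use another microscope, with last month's best slide as your reference.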